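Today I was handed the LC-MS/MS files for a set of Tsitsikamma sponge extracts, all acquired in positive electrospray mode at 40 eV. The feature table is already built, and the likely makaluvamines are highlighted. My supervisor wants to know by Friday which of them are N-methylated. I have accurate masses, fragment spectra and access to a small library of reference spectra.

My first thought was to filter for •CH₃ or CH₄ loss, but that could catch methyl-free makaluvamine I too. Its core apparently rearranges to release both. I need precursor formulas and a class check first. Then I will look for one additional CH₂ in each precursor and its core fragments, expecting m/z 202.0975 in place of 188.0818 for the protonated core. I must consider side-chain carbons and O- or S-methyls as well. Consistent shifts or an N-methyl library match will earn "putative N-methyl". If methyl loss is all I have, I will make no assignment.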